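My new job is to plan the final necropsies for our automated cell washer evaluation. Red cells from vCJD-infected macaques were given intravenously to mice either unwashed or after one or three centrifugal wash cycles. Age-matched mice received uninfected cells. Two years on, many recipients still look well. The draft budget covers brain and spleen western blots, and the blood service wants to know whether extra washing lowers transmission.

I need to budget for spinal cords. Intravenous vCJD blood can leave prion deposits visible only by cord immunohistochemistry, even in well-looking old mice, so blots could flatter the washer. I will record weakness, immunostain cervical, thoracic and lumbar cord from every animal, and score brain and cord lesions blind against the controls. Specific deposits mean infection. Unexplained signs or lesions alone mean suspected disease, which may still transmit. Nobody here knows whether washing changes the presentation, so I will check whether its benefit shrinks as each category joins the blot positives.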